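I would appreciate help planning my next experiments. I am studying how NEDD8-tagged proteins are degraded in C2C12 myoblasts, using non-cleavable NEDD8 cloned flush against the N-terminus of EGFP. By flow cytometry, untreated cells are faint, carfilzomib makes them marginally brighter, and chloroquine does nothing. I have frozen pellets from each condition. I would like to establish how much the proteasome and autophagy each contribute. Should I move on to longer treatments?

Change the construct before changing the treatments. A flush junction between NEDD8 and EGFP leaves the protein severalfold less fluorescent than it should be in mammalian cells. Your inhibitors may already be causing accumulation that the cytometer cannot see, and longer exposure would mostly add more dark protein. Blot your frozen pellets for a first answer, and then follow this plan.

First, and most importantly, place eight spacer residues between NEDD8 and EGFP. That can bring back the fluorescence while keeping the protein unstable. Do not leave the spacer out for fear of introducing a lysine. Only one spacer has been validated, in one cell line, so build two if you can.

Second, check that precursor glycines 76 through 78 are all alanines, which prevents most processing. Probe inhibited and uninhibited lysates for GFP, looking for the fusion around 36 kDa and released GFP around 28 kDa. This tells you whether the protein is intact, but not whether it glows.

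Third, make the reporter build up in your myoblasts, since dark protein and scarce protein look alike by flow. Use 10 µM MLN7243, which inhibits ubiquitin E1, for two to three hours. Expect only a doubling or tripling of protein from blocking either degradation route alone.

Fourth, divide each harvest between the cytometer and a blot exposed within its linear range. Take treated minus untreated mean fluorescence, and divide it by treated minus untreated band intensity. Process a trusted, fluorescent destabilized GFP alongside, on the same membrane. If your value is severalfold lower, revise the spacer or make blots your assay.

Fifth, add cycloheximide and blot a time course to show that turnover is still quick. A half-life of roughly thirty minutes is a useful guide.

Finally, repeat the carfilzomib and chloroquine treatments. Confirm any flat flow result by blot, especially for chloroquine, because the spaced reporter is so far known to brighten only when E1 is inhibited.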